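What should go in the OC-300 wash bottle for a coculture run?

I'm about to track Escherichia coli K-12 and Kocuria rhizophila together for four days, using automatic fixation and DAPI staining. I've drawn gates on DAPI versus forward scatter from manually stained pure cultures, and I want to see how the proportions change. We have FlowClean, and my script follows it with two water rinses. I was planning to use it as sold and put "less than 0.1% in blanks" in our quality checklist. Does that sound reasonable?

I would change both choices. Use 1% FlowClean, and expect blanks to contain about 1–4% of the preceding sample's cell concentration.

For a liter, combine 10 mL with 990 mL of ultrapure water. Have your script run it through the ports, syringe, chambers and all sample tubing, right up to the cytometer, after every sample. Keep both rinses, using ultrapure water.

Straight FlowClean barely beats water for cell removal, and it can shift the patterns on which your gates depend. So can 10%. It contains detergent and a protease, and a little probably survives rinsing and attacks the next batch of cells. You could read that as a change in species ratio.

The evidence comes from limited hardware and species, so test your two separately. Alternate each with water for ten or so complete staining pairs, and work out 100 × blank concentration / preceding culture concentration. Then confirm that the clouds match your manual preparations and a water-only wash within replicate variation. Do that second check even if the blanks look excellent.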